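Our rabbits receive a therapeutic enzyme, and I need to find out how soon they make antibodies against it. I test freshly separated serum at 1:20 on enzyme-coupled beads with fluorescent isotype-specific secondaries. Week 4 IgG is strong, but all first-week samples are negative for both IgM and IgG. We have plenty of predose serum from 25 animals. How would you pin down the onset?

Taking the first positive bleed can date onset too late, because active complement can cut bead signals severalfold, hiding weak responses while strong ones remain positive. Further dilution may rescue abundant IgG but miss scarce IgM.

Heat undiluted aliquots once at 56°C for 30 minutes, then test at 1:20 beside unheated portions. Give each isotype and treatment its own cutoff, the mean plus three standard deviations of identically treated predose sera. Results vary among labs and species, so check that heating better separates weak positives from negatives before applying it to every bleed.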